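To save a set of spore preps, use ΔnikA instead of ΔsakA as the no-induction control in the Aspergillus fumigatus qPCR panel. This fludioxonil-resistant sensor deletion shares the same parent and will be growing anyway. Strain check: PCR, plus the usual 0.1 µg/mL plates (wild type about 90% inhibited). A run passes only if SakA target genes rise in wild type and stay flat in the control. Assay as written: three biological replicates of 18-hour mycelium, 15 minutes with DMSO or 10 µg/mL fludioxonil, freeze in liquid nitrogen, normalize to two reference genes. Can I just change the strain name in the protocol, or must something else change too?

The plates and the qPCR assay use fludioxonil in different ways. The plates measure prolonged growth at 0.1 µg/mL, while the assay measures transcription after 15 minutes at 10 µg/mL, a hundred times the concentration. Resistance on the plates shows that NikA is needed for low-dose toxicity, but it does not show that SakA stays silent at the higher dose.

Besides acting through NikA, fludioxonil is a hydrophobic compound that, at 10 µg/mL, is above its approximate solubility in water and may impose membrane or oxidative stress. SakA receives input from more than one upstream route. Deleting sakA removes the kinase on which those routes converge, whereas deleting nikA removes one sensor and leaves the cascade intact. There is consequently a real risk that ΔnikA will induce the target genes despite being resistant. Because a flat control is the pass criterion, such induction would reject otherwise sound runs.

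DMSO can itself perturb cells, but the vehicle samples account for that. Harvesting can activate stress signalling, although it affects both treatments alike and liquid nitrogen quickly halts transcription. The shared parent removes background differences, and two reference genes guard against normalization errors. None of these measures closes another route to SakA, and the PCR check confirms only the deletion.

Lowering the assay dose to 0.1 µg/mL might make the response more strictly dependent on NikA. However, inhibition over days on agar does not guarantee strong induction within 15 minutes in an established mycelium, so that change could fail the wild-type half of the criterion instead. Validating the substitute would mean comparing the strains under the actual assay conditions, which would cost more than the spore preparations being saved for this panel. ΔnikA may prove flat, but the stated checks cannot establish this, and the saving is small beside a lost run.

Changing the name alone is not justified. Keep ΔsakA as the no-induction control, make its spore preparations, and run the protocol as written.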